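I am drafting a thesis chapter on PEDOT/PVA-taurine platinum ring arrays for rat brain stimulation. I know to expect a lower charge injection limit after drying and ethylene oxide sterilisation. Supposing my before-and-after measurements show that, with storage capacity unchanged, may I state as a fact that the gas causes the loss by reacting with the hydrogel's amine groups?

No. You may state the drop plainly, but the amine reaction is only a possible explanation. Between measurements your arrays will also have dried, aged and been handled, and they will already have been tested once. Drying or incomplete rehydration could instead slow ion movement.

Your baseline is valid whichever is responsible. After aeration and a 24-hour buffered saline soak, find the balanced biphasic current at which the voltage closing the cathodic phase, less access voltage, is −0.6 V against Ag/AgCl. Multiply by phase width and divide by geometric area.

Further work is needed only if you hope to recover the loss. For that, dry a measured batch equally, sterilise half, and retest both halves after short and 24-hour soaks. Improvement with soaking suggests rehydration. A persistent loss confined to the sterilised half suggests sterilisation, whereas one shared by both suggests drying or retesting. Even this would not identify a chemical reaction.

Write that the limit was lower after drying and sterilisation, offer the mechanism as a possibility, and report the rehydrated value as your baseline.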